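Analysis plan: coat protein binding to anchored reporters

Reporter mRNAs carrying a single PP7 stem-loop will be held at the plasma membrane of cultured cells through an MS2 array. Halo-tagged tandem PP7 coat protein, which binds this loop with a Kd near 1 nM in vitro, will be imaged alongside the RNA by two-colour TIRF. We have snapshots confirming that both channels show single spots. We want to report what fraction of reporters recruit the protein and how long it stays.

A hasty analysis would report long dwell times and too few working reporters. Despite its affinity, the protein stays on one loop for only seconds in cells, and the loop is repeatedly refilled. Slow frames with gap bridging would merge different molecules, while requiring continuous overlap would reject functional RNAs. We will therefore collect two datasets.

For recruitment, we will label with 100 nM ligand and image every 2 s for 5 min. An mRNA will count as positive if it colocalises for at least 8 s at least once. We will report fractions for cells with more than 15 mRNAs, alongside a loopless control.

For dwell, we will use 1 nM ligand, 100 ms exposures and frames about 0.3 s apart. We will fit on-times with minimal bridging and no 8 s filter, allowing for the detection limit and truncated tracks. Disappearance will count as dissociation if the RNA remains visible, laser power barely affects dwell, and a weaker loop shortens it. The expected mean, about 3.6 s, rests on one construct and cell line, so our pilot will set the final interval.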